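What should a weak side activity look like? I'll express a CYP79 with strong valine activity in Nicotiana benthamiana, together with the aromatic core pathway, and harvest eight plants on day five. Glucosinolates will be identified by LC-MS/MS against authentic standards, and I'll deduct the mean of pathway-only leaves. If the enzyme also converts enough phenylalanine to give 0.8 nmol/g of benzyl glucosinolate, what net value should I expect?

Best answer: Misidentifying so small a peak is the obvious concern, but your authentic standards cover that.

I'd look at the deduction, which uses one set of leaves to say what another set would make unaided. Whenever a treatment reduces the system's own output, that calculation removes something that is no longer there, and the treatment gets too little credit.

Pathway-only leaves make around 1 nmol/g of benzyl glucosinolate, presumably from host oximes. With CYP79D2, which uses valine and isoleucine, this can fall below detection. Competition is a plausible but untested explanation, and the evidence is limited to highly active enzymes. If yours behaves similarly, you'll measure 0.8, take away 1, and get −0.2. If the background survives intact, you'll net 0.8. Expect anything between those, including a zero that hides a real activity. Extra plants won't remove the bias.

So don't treat the pathway-only value as a fixed blank. Add a CYP79D2 treatment with identical downstream genes and strain doses, and measure every product in both controls. Show your enzyme's unsubtracted values next to them, with detection limits. A benzyl signal that merely equals the pathway-only level could be entirely your enzyme's. If it persists while comparably active CYP79D2 clears the background, that suggests weak activity, which you can check by assaying oxime formation in microsomes given only phenylalanine. Since profiles also depend on the downstream genes, repeat with the aliphatic core pathway before crossing off any substrate.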